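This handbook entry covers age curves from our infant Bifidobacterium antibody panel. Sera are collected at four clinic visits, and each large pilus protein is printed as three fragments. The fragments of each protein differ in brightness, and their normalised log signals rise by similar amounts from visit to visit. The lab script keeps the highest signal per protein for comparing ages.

1. Keep the script's maximum. It misleads when a bright fragment sits at a plateau while weaker ones change, but this panel's fragments rise in parallel, so the brightest represents them well.
2. Subtract each infant's first score from their later scores, because this expresses change from their own baseline. Averaging the fragments would lower the scores but give nearly the same differences.
3. Plot the average change by age with confidence intervals. One curve per protein is enough, because its regions share a trend.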